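A mouse with a compressed spinal cord crosses a walkway in short steps, feet wide apart. It looks weak, yet may outlast better walkers on a rotating rod. Tenderness probably makes it step cautiously, and gait analysis records the caution as disability.

Under a super-resolution microscope, a rare protein shows up as sparse specks. Their randomness probably lowers its correlation with a membrane marker, so a rise in quantity can resemble a change of location. Both readouts mix the property of interest with another that varies between groups.

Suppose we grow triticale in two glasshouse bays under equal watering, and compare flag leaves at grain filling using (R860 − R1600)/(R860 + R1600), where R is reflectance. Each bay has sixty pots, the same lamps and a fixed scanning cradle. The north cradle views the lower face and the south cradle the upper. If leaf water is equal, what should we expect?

The comparison carries a second difference inside it, and a score sensitive to that difference will separate otherwise identical groups. The viewed face corresponds to tenderness or protein quantity, so we could wrongly blame the south bay for drying its plants.

Expect a higher index in the north if triticale behaves like durum wheat, which needs checking. Durum's lower face reflects more at 860 nm and less at 1600 nm, and both changes raise the index. The cause is probably structure or composition, because at 1400 and 1900 nm, where water absorbs strongly, the upper face is darker.

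1. Scan both faces of the same leaves in each bay.
2. Plot lower-minus-upper reflectance against wavelength.
3. Test each index for face, bay and their interaction, allowing for pairing. Don't assume a constant correction.
4. Compare bays on one face, or use water thickness from the PROSPECT leaf model after confirming that it is indifferent to face, as it appears to be in durum.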